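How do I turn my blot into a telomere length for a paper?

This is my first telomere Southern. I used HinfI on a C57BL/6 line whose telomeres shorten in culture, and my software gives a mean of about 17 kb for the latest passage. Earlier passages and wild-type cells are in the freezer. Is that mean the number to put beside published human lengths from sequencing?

No. Sequencing measures the repeat tract, whereas your fragments also contain a long subtelomeric stretch that HinfI cannot cut. In C57BL/6, expect about 10 kb and possibly up to 15. Your provisional answer is therefore around 7 kb or less, which could reverse your comparison with humans.

You can measure the offset using your frozen cells. Digest DNA from wild type and a wide range of passages, quantify it fluorometrically afterward, and load equal amounts on one pulsed-field gel. Run the short samples on an ordinary 0.7% gel too, since pulsed-field analysis can miss small fragments. Denature and probe both.

For each lane, sum the background-subtracted intensities to get I = ΣODᵢ, and calculate M = I/Σ(ODᵢ/Lᵢ), where Lᵢ is fragment length. Fit M = S + kI per gel, checking linearity and agreement. As repeats disappear, signal falls toward zero while fragment length falls toward S, the average subtelomeric length.

Put M − S and its uncertainty beside the human values, and list the raw mean separately. For an independent check, perform quantitative FISH with mouse and human metaphases on one slide.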